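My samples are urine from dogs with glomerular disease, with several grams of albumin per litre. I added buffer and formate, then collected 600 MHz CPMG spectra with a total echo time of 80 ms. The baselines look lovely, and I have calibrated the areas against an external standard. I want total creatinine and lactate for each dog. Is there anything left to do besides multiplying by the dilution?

There is, because metabolites hopping on and off that albumin lose CPMG signal, making dogs with heavier proteinuria read falsely low. Their peaks broaden correspondingly, which lets you estimate what went missing.

Measure full widths at half height in each urine and in matching protein-free solutions. Let B be the metabolite's extra width in Hz minus formate's extra width, which cancels shimming. Multiply that dog's concentration by 1 + 0.567B, so 0.4 Hz adds about 23%. The coefficient is empirical, from one magnet at your settings, so compare a few results with methanol-extracted aliquots.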